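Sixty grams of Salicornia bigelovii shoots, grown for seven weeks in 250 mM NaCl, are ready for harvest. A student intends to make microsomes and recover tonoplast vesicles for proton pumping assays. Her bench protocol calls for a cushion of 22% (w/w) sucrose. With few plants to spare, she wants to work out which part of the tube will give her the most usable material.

Begin with the force on a vesicle. For volume V and centrifugal acceleration a, the net force is V(ρv − ρs)a, where ρv and ρs are the densities of vesicle and solution. The vesicle sinks until the solution is at least as dense as itself.

For w percent sucrose by weight at 20°C, ρs ≈ 0.998 + 0.0038w + 0.000017w² g/mL. Her cushion is therefore 1.09 g/mL. Tonoplast from these shoots is estimated at 1.11–1.13 g/mL, equivalent to 26–31% sucrose, so most would pass through it. That range is approximate and may depend on preparation, so she should determine ρv herself.

1. Densities must be reproducible. She matches the homogenization buffer to sap osmolality with sucrose and fixes EDTA and magnesium, since attached ribosomes weigh down endoplasmic reticulum.
2. The force vanishes where ρs equals ρv, so a continuous gradient reveals the unknown. She spins microsomes through 20–45% sucrose for about 14 hours at 100,000 × g and 4°C.
3. Position must be converted to density. She draws twelve equal fractions and obtains w for each by refractometry.
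4. Density does not identify a membrane. She blots all fractions for tonoplast V-ATPase, plasma membrane P-type H⁺-ATPase and thylakoid PsbA, plus mitochondrial and endoplasmic reticulum markers.
5. Yield depends on amount. With equal volumes loaded, a fraction's share is its V-ATPase signal divided by the sum over all fractions. Signal per milligram measures only enrichment.
6. An interface traps vesicles when ρupper < ρv < ρlower. She pools the peak or chooses layers that closely bracket it.

Without calibration, the same inequality suggests 22–24% over 32–34%, spun for two to three hours at 100,000 × g. This pairing is untested, so she would assay the interface, upper band and pellet.

Finally, banding does not prove function. She omits carbonate and urea, which open vesicles and disable pumps, and checks for bafilomycin-sensitive fluorescence quenching reversed by ammonium.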